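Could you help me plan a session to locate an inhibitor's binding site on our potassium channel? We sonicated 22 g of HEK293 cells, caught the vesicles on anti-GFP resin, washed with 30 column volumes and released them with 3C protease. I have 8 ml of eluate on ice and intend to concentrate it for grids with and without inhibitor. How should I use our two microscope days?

Put a size-exclusion run ahead of both datasets. Seeing a small inhibitor requires accurate particle alignment, and vesicles straight off even well-washed resin can be too noisy to align. Residual protein and small debris are the likely reason, and your concentrator will retain whatever exceeds its cutoff.

Today, working at 4 °C, reduce the eluate to 0.5 ml in a 100 kDa regenerated-cellulose filter and spin at 10,000g for 2 minutes. Load the supernatant onto a Superose 6 Increase 10/300 in elution buffer. Keep the void peak, usually around 8.5–9 ml, where vesicles emerge ahead of the smaller material. Bring it to about 30 µl, divide it, add inhibitor to one half and freeze promptly.

Spend the first morning screening supports and blot times. Include a grid of reserved pre-column eluate at the same vesicle concentration, and compare contrast, distribution and 2D classes in similarly thick ice, because support for this step is qualitative and narrow. Then split the remaining time between your best inhibitor and control grids.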